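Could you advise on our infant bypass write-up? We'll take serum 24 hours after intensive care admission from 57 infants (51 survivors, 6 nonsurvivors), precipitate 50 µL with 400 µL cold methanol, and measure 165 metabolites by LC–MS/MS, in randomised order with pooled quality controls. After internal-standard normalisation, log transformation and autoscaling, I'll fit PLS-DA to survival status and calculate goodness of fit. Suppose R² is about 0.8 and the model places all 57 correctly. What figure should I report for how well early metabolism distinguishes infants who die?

At face value, an R² of 0.8 and 57 correct calls look like excellent discrimination. But both come from the infants used to build the model. With 165 metabolites and only six deaths, PLS-DA has ample freedom to find a combination that isolates those six, and it could fit similarly well with the survival labels shuffled. Randomised runs and pooled controls protect the measurements, but do nothing about this overfitting.

What you need is performance on held-out infants. Use repeated stratified cross-validation, keeping scaling, metabolite selection and the choice of components inside the training folds. Then rerun the whole procedure on at least 1,000 label permutations to see what chance achieves. Avoid raw accuracy, since predicting that everyone survives already scores 89%.

Neither 0.8 nor 100% is your figure, and you don't have one yet. Report the cross-validated AUC with its uncertainty, alongside Q² and the permutation p-value. It may be much less impressive, and since each death shifts sensitivity by about 17 percentage points, even a good result will be exploratory.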